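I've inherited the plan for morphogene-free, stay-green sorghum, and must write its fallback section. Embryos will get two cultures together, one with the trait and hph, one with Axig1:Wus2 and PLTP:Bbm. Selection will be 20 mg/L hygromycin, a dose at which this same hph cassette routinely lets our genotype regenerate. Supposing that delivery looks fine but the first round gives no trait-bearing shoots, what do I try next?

Everyone's first thought would be overly harsh selection, but this dose already suits our marker and genotype. More telling is that the plan relies on one group of cells to provision another. A gene tuned to meet its own cell's needs may leave little for anyone else, however efficiently it is delivered.

Cells carrying only the stay-green construct would be waiting on WUS from neighbours with a weak Axig1 cassette. Too little of it is the likeliest reason for bare plates, though not a demonstrated one. Easing selection would invite escapes, and more embryos would face the same problem.

My fallback is therefore to put Wus2 under a strong promoter, and I'll argue for doing that in round one. I need PLTP driving Wus2 as well as Bbm. I'll keep hygromycin at 20 mg/L, use nine parts trait culture to one of morphogene, and include each alone. If I'm right, PCR should find trait-positive shoots without morphogenes.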